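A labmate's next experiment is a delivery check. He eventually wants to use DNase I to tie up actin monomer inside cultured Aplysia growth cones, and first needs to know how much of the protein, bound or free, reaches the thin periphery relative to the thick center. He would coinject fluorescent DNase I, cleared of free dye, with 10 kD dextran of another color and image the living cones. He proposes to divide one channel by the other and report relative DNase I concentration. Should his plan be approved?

The usual first move is to divide the protein image by the dextran image, and it suits this question. Raw brightness depends heavily on how much cytoplasm lies in the light path, and dextran supplies a measure of that.

The reagent may give a reviewer pause. When DNase I is used to stain fixed cells, its signal is commonly read as soluble actin monomer, although it also binds filament pointed ends. In cultured Aplysia growth cones, detergent extraction before fixation removes most subsequent staining from the periphery but leaves a greater proportion in the center. Anyone mapping monomer that way should compare extracted and fixed-first cells by region, because dextran corrects only for thickness.

His target, however, is DNase I itself, bound or free. A molecule attached to a filament end or anything else has been delivered just as surely as one attached to a monomer. Whatever holds it in place, its fluorescence belongs in his total. He should proceed as follows.

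1. Coinject the two labeled molecules, and allow the same interval before imaging each neuron so that delivery times are comparable.
2. Capture the channels in quick succession to limit movement between them. Keep the settings constant and the center below saturation.
3. Subtract nearby cell-free background from each channel, since an offset distorts the dim periphery most.
4. Outline the center and periphery on the dextran image, leaving out pixels barely above background.
5. Divide mean DNase I fluorescence by mean dextran fluorescence in each region.
6. Divide the peripheral value by the central value for each cone, and summarize across neurons. A result above one means more delivered protein per unit of accessible cytoplasm in the periphery.

Approve the plan as written, and have him report the result as relative DNase I concentration.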